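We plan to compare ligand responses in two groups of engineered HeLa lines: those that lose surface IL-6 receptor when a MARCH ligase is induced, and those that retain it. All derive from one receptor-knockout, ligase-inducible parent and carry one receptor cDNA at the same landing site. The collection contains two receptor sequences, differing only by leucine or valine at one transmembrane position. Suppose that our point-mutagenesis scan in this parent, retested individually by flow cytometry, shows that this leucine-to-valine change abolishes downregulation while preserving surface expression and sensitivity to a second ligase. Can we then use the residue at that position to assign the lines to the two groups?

I need the residue to predict whether a line loses surface receptor when the ligase is induced. Flow cytometry measures antibody bound to intact cells, so I should consider whether the valine receptor could show no drop for some reason other than resistance. A receptor that barely reached the surface would have little signal to lose, but surface expression is preserved. A receptor that could not be removed at all, or staining that was mostly nonspecific, would also look unchanged, but the second ligase still brings the signal down. Endogenous receptor cannot contribute in a knockout, and individual retesting disposes of a sorting or counting artefact in the scan.

Next I ask whether that result transfers to the collection. If these were different natural receptors, other residues might compensate for the valine or protect a leucine receptor. Here there are only two sequences, and their sole difference is the very substitution tested. Much higher expression might saturate the ligase and make a leucine line look resistant, but each line carries one cDNA at the same landing site. Differences in ligase or trafficking machinery could matter in another cell background, but the scan was done in the parent of all these lines. An individual line could silence its inducible ligase, as any engineered line might, yet nothing here suggests that, and I don't think the bare possibility justifies phenotyping the collection again.

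The substitution might also affect signalling itself. That bears on how I would interpret the eventual ligand responses, but it does not change which lines retain the receptor.

I therefore see little risk of misclassification, because the causal effect of this exact change has been shown in this exact background. I would go ahead and assign the leucine lines to the group that loses surface receptor and the valine lines to the group that retains it.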